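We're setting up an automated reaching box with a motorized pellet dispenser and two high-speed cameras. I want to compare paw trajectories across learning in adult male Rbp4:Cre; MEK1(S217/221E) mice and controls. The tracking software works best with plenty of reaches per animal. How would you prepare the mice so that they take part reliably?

Most people would cut the daily chow, but these mutants can fall ill and die under even mild rationing, at least anecdotally. Their livers are enlarged and Rbp4:Cre recombines there, although a link to the deaths is speculative.

Instead, empty both groups' food hoppers 2-4 hours before one 5-minute recording each day, beginning at 2 hours, and refill them afterward. Mice learn reaching on this schedule. Whether more survive remains unknown, so track weight and condition daily against preset humane endpoints. Keep recording while they are well, and abandon fasting if they sicken.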